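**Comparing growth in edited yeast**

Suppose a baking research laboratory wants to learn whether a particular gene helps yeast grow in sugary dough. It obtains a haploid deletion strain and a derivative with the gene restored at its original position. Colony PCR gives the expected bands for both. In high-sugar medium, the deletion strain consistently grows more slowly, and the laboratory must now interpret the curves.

Curves like these come from cultures with separate histories of transformation, subculture and storage. Mutations arise along the way, each single-colony pick fixes those in the founding cell, and vials occasionally get exchanged. Growth reflects all of this, so correct bands and consistent replicates cannot single out the deletion.

Sequence the full genomes of the cultures tested, with their parent if available. Using a common reference, verify the edit and identify small variants, large losses and foreign DNA, flagging unreadable repeats. Note each variant's coding effect and the fraction of reads at its site that support it. Above all, compare the two strains directly, since a true repaired derivative should keep essentially every fixed variant of the mutant outside the restored region.

If the deletion alone distinguishes them, it explains the slow growth, possibly through a neighbouring gene. If more differs, remake and resequence the pair, or compare independent deletions with several intact strains. Many stray mutations do nothing detectable, but until they are addressed, report the growth difference with its cause unconfirmed.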